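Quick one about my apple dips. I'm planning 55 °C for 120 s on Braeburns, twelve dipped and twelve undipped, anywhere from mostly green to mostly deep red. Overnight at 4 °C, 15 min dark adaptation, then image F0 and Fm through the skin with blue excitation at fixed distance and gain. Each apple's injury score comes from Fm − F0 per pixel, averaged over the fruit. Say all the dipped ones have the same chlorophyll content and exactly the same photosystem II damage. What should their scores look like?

The detail that matters is that you're scoring Fm − F0, which is Fv, without dividing by Fm. Fv is an absolute brightness, so it depends on how much light reaches the chlorophyll as well as on the state of photosystem II.

That makes your colour range important. Anthocyanins absorb most strongly in the green, but they also take out a fair share of blue, and they lie over much of the chlorophyll in the peel. A red patch therefore dims F0 and Fm by about the same factor. That factor cancels in Fv/Fm but stays in the difference. For illustration, a green patch with F0 = 400 and Fm = 800 scores 400, while an equally damaged red patch receiving half the light gives 200 and 400, and scores 200. Both have an Fv/Fm of 0.5.

So your dipped apples won't score alike. The greener ones will read higher, and the redder ones will read lower and look more injured. Fixed distance and gain won't help, and nor will averaging, since each fruit has a different proportion of red skin. The undipped apples will spread with colour too, which could blur or bias the comparison.

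Use the same images to calculate (Fm − F0)/Fm per pixel, after subtracting background and masking very dim pixels. Provided the flash still saturates under the reddest skin, equally damaged apples should then score about the same.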